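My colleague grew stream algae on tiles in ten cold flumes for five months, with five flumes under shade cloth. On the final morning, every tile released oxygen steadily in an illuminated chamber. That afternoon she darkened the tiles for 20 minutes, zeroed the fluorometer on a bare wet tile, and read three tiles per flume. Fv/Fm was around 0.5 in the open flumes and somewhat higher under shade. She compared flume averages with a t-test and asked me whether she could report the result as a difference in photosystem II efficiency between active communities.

Her approach is sound. The time to distrust an Fv/Fm near 0.5 is when it is the only evidence of activity in algae that have undergone long incubation, storage or darkness. Whatever photosystem II remains can return a respectable ratio even though sustained electron transport is undetectable. In those circumstances, a rapid light curve is needed before anyone claims photosynthesis.

Here, the same tiles were releasing oxygen in the light on the day of measurement. That oxygen comes from water splitting at photosystem II, and its steady release requires continuing electron flow. Activity is already established, so she can interpret Fv/Fm in the ordinary way and finish as follows.

1. Confirm from her notes that all tiles had the same 20 minutes of darkness, probe distance and instrument settings, and that neither treatment was consistently read later in the afternoon.
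2. Check in the saved traces that the signal stood well above the bare-tile background and that each saturating pulse reached a plateau.
3. Calculate Fv/Fm = (Fm − Fo)/Fm for every tile, where Fo is the dark-adapted minimum and Fm is the maximum during the pulse.
4. Average the three tiles within each flume, as she did. Shade was applied to whole flumes, so there are five independent replicates per treatment.
5. Plot the ten averages, compare the groups with her t-test, and give the difference with its confidence interval.
6. Describe the outcome as maximum photosystem II efficiency, stating the dark-adaptation period and including the oxygen observations.

If the interval excludes zero, she can report lower efficiency in the open flumes, consistent with greater light stress. She should keep that claim to efficiency, since the ratio does not say which community fixed more carbon. No additional fluorometry is needed to answer her question.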